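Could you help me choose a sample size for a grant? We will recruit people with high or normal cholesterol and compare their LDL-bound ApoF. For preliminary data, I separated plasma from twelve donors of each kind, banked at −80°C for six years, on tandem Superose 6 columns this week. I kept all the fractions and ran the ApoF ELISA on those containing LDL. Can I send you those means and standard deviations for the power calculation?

Assay your remaining fractions through to beyond albumin before calculating power. During prolonged freezing, ApoF leaves LDL and elutes near 96 kDa, so your present means probably miss most of it and could greatly inflate the required enrollment.

Locate that region with size standards and recalculate each donor as (LDL-peak ApoF + 96 kDa-peak ApoF) ÷ plasma volume loaded. Omit the apparently stable 470 kDa HDL-associated pool. Base enrollment on these reconstructed values, but check their spread in some fresh samples, because exact recovery in individuals is unproven.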